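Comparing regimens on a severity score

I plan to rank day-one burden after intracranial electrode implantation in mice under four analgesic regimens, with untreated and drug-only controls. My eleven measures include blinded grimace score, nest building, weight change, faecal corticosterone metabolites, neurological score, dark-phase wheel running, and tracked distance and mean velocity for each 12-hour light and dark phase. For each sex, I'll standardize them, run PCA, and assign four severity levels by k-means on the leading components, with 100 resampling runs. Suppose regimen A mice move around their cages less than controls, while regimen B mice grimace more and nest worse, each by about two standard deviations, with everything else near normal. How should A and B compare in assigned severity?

I'll start by counting how often each problem enters the score. Grimace and nesting get one column each. Cage movement gets four, because distance and mean velocity are both entered for light and dark phases. Over a fixed 12 hours, mean velocity is essentially distance divided by a constant, so those four columns contain two measurements entered twice.

I might hope that PCA removes the duplication, but it gathers correlated columns into a component with greater variance, and k-means on ordinary component scores retains that weight. Standardizing only gives every copy an equal vote. Resampling will reproduce the same weighting, making the result look reassuringly stable.

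Is it enough to matter? Regimen A shifts four columns by two standard deviations, putting it about 4 units from controls, or 4.5 if wheel running also falls. Regimen B shifts two, putting it about 2.8 units away. In the squared distances that k-means uses, that is 16 against 8. Dropping the velocity columns leaves both at 8, so the duplication accounts for the whole gap. Movement is also likely to dominate the first component, and B will look milder still if some of its signal falls in components I discard. Exact levels depend on the cluster boundaries, but a twofold difference could readily cross one.

I therefore expect A to be assigned higher severity than B, with B nearer the controls, as an artefact of the chosen measures. B could well be in more pain, while A could simply be sedated, which its drug-only controls will help show. Before ranking, I would drop mean velocity, check the remaining activity measures for strong correlation, and combine or weight them by domain. With duplicates removed, A and B should be about equally far from controls in different directions, and B could rank worse if cage activity counts only once.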